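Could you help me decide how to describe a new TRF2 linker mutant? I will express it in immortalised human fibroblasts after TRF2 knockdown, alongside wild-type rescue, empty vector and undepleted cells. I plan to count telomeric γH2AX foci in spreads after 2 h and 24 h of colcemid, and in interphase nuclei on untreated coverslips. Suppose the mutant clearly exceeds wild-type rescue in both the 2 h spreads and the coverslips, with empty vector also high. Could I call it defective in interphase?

Yes, with those readings you could. The claim goes wrong when metaphase spreads are its only support. Ser62 mutants introduced into TRF2-depleted human fibroblasts, for example, show telomeric foci after just 2 h of colcemid even though their interphase telomeres are protected. A spread cannot reveal when its damage began.

Your untreated coverslips settle the matter. Those cells are in interphase and never meet colcemid, so a clear excess there is a direct observation of the defect. The raised 2 h count would simply agree with it.

Make the nuclear counts your lead panel, showing mutant, wild-type rescue and empty vector together. Put the spreads in a second panel with their own wild-type comparison, since telomeres are resolved differently in the two preparations. Show the 2 h and 24 h values individually, using undepleted cells to illustrate the normal rise during arrest. Then write that the mutant is defective in interphase telomere protection, and cite the first panel as your evidence.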